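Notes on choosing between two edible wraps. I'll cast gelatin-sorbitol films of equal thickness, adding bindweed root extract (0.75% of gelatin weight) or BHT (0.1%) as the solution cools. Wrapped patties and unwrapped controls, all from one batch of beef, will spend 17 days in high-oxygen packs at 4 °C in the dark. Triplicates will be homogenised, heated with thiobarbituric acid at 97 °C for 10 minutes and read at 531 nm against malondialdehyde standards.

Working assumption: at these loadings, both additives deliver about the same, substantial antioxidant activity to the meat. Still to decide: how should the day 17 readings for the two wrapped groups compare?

The obvious expectation is that the two wrapped groups will read about the same. Absorbance at 531 nm tracks malondialdehyde and related products of lipid oxidation. Seventeen days in high oxygen should oxidise the unwrapped beef considerably, and two additives delivering equal, substantial activity should hold that back to a similar degree. The extract's 7.5-fold higher loading gives it no further advantage, because the assumption already refers to these loadings.

Could the film itself upset this? Gelatin can restrict oxygen, so some of the protection might come from the wrap alone. However, both groups have the same gelatin-sorbitol base at the same thickness, and so they share that contribution. To separate the readings, one additive would have to change oxygen permeability markedly. That is unlikely at under 1% of gelatin weight, especially once moisture from the meat has swollen both films and weakened their barrier. The gap from the unwrapped controls will represent film and additive together, which is the protection each wrap would give in use, and the choice between them is unaffected.

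The straightforward expectation therefore holds. On day 17, the extract and BHT groups should give similar values in mg malondialdehyde per kg of meat, probably differing by no more than the scatter among triplicates, with both clearly below the unwrapped controls. On lipid oxidation, the bindweed wrap should be about as good a choice as the BHT wrap.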